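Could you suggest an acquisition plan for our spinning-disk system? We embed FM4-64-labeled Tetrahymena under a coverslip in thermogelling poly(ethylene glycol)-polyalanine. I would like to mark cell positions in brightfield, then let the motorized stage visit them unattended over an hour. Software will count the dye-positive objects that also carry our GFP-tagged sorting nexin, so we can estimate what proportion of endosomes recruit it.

Use short, supervised runs on fresh mounts. While Tetrahymena wait immobilized, they can develop apparent multivesicular phagosomes laden with FM4-64, which your software would count as endosomes. This is especially associated with polyethylene oxide, but your gel still requires screening.

Just before each capture, step through the cell viewing only the dye. Proceed only if it has few or no phagosome-sized bodies holding smaller vesicles, and record those you skip. Their timing is poorly characterized, so follow one test mount first and end your runs before they become widespread.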